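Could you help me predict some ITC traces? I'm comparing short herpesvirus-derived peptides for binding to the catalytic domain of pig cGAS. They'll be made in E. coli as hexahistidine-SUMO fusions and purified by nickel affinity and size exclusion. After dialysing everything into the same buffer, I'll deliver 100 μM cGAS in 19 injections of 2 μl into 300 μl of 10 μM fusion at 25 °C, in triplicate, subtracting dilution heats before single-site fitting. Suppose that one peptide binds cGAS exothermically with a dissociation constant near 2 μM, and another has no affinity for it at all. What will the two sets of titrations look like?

I'll start with the concentrations. Having 10 μM fusion and a 2 μM dissociation constant gives a c value of about 5, enough for a rounded but fittable curve. The 38 μl of cGAS reaches a molar ratio near 1.3 in a 300 μl working volume, or about 2 if that is the loading volume for a 200 μl cell. I therefore expect roughly 70 to 85% saturation.

Could SUMO supply the signal? It is acidic and cGAS is basic, so weak attraction is conceivable. To mimic this binder, though, it would need low-micromolar affinity, which seems unlikely at ordinary salt concentrations. Both fusions also carry the same tag, so tag binding would show up in both, and a flat trace from the inactive one would rule it out.

I expect the binder to give exothermic peaks, initially around 1 to 2 μcal for an assumed enthalpy of −5 to −10 kcal/mol, shrinking gradually without quite reaching the dilution baseline. The fit should return a dissociation constant near 2 μM, with stoichiometry and enthalpy less tightly defined. The nonbinder should give small, nearly constant peaks that subtract to about zero and support no meaningful fit.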